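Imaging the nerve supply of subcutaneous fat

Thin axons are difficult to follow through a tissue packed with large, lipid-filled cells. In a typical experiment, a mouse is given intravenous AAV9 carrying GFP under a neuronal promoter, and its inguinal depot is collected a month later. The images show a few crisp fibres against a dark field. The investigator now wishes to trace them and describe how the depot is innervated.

The scarcity of fibres is what would catch an experienced eye. This depot has many nerves, and the common neuronal promoter hSyn1 can lose most of them along with the background. The few it labels tend to lack both tyrosine hydroxylase (TH) and CGRP, so tracing them describes an unrepresentative minority. Antibody amplification of GFP does not help. The cause is unknown, as most local nerves do make synapsin 1.

The remedy is to express broadly and identify axons afterwards. Deliver 1e12 vector genomes of an AAV9-EF1α reporter retro-orbitally, collect at four weeks, and stain whole mounts for the reporter, TH and CGRP. Then trace stretches that lie clear of fluorescent cells. CAG also reaches both fibre types, but adipocytes dominate its signal. Where expression itself must be selective, retain the ubiquitous promoter and use a Cre-dependent construct in a driver line.

This ranking rests on limited observations, and not every laboratory agrees. Verify it by determining what share of each stained class carries the reporter in bundles, perivascular nerves and parenchyma.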